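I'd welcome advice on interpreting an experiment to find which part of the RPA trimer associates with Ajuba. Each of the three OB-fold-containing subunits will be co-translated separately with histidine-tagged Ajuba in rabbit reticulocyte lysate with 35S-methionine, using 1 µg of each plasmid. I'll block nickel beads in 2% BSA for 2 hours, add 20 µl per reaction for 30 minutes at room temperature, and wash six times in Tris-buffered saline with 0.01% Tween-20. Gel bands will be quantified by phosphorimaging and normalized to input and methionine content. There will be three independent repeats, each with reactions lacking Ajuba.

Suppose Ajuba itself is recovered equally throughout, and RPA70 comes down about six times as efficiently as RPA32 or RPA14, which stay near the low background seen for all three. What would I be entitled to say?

The natural reading is that Ajuba associates preferentially with RPA70. Normalizing to input and methionine content means the sixfold difference isn't explained by better translation or heavier labeling of the larger subunit, and Ajuba recovery is equal throughout.

Could the beads or tagged Ajuba simply catch any OB-fold protein? If the beads were responsible, RPA70 would also come down without Ajuba, yet that background is low for all three subunits. If Ajuba were generally sticky toward OB folds, RPA32 and RPA14 should also be enriched, yet both stay near background under identical blocking and washing. General stickiness doesn't fit the pattern.

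Your interpretation stands, assuming the three repeats agree. You can say that, among the individually expressed RPA subunits, RPA70 associates with Ajuba in reticulocyte lysate, with about sixfold greater recovery than RPA32 or RPA14, which show little or no association above background. This identifies RPA70 as the likely subunit through which the trimer associates with Ajuba.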